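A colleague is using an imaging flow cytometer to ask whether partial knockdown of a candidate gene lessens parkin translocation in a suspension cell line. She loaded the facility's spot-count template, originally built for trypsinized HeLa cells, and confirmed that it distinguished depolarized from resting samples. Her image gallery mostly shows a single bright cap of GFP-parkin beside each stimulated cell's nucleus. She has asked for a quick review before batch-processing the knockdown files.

**Review**

The template needs different features. A cell with a faint, shrunken cap scores one spot, just as a fully responding cell does, so the count can pass her control check and still overlook a partial knockdown effect.

She should build a mask that captures whole caps and export its total area per cell. She should also divide mean fluorescence inside that mask by the mean in the remaining cytoplasm. These become her main readouts, chosen before she opens the knockdown files. Capless cells have zero area and no ratio, so their frequency belongs alongside both.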